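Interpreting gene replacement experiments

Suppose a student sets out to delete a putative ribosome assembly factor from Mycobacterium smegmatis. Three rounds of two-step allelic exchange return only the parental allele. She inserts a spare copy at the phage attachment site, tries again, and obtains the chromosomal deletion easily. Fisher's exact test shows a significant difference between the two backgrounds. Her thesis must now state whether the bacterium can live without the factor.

Her statistic establishes only that recovery differs. A mutant capable of normal growth may still fail to emerge from recombination, competition and sucrose counterselection. To test viability, she should transform the deleted strain with an empty, differently marked vector for the same attachment site, alongside an equal amount of a gene-bearing version. She selects only the incoming marker, then verifies loss of the old marker and, in candidate nulls, of every intact copy. Comparable replacement frequencies show dispensability and deliver her mutant. Replacement by the gene-bearing version alone supports essentiality under those conditions.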